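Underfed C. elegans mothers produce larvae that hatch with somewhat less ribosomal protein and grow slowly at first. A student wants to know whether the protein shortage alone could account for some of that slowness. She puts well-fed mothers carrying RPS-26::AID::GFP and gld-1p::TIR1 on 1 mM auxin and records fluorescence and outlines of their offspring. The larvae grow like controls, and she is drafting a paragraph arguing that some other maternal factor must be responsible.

A quick reading would dismiss ribosomal protein as a cause when the larvae may never have lacked any.

**1. What must she check before drawing that conclusion?**

She must compare background-subtracted fluorescence per body area at hatching with untreated animals of the same strain. The gld-1p driver can leave this value unchanged even at 1 mM. Evidence for that is limited to one protein, but her own images will show whether it happened.

**2. If the value is unchanged, how can she test her idea?**

She should replace the driver, since extra auxin is unlikely to help. Homozygous sun-1p::TIR1 acts in germline and early embryo. Treating mothers with 250 µM IAA for 24 hours from L4 at 25°C should remove roughly 10-15%, resembling maternal underfeeding.

**3. Which result would implicate the shortage?**

Growth, measured as d(ln V)/dt for volume V, should be slower 2.5-6 hours after hatching, then recover alongside fluorescence during L1. That would show that hatching with less protein slows growth, without distinguishing reduced maternal loading from embryonic degradation.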